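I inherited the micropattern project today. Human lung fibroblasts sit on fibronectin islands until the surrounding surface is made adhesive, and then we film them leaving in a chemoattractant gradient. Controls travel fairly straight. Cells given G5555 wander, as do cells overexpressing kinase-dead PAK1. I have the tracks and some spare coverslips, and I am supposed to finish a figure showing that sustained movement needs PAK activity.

A quick write-up would count the mutant as independent confirmation. Yet both treatments fill cells with inactive PAK, which in fibroblasts seems to gather as a scaffold and overdrive PI3K. They could agree because they add the same unwanted function.

I can't assume that happens here, since findings vary between labs and these drugs lower phospho-AKT in certain cancer lines. I'll blot phospho-AKT against total AKT with and without G5555, then use the spare coverslips for spreading and cortactin rings, counting at least 100 cells per replicate.

What I need most is to see whether wandering survives PI3K inhibition. That means vehicle, G5555, 10 µM LY294002 and both, added an hour before filming, with and without the gradient. Over equal durations I'll divide net displacement by path length, then subtract each treatment's no-gradient value.

LY294002 alone must leave a response, and the combination must quiet PI3K with PAK still blocked. Recovery would then mean catalysis is dispensable under PI3K inhibition. Continued wandering would support our claim, short of proof. The precedent is only one fibroblast system and one imperfectly selective drug, so the figure title can wait.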